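Third instar Drosophila larvae with dental floss tied around the thorax make runs of backward waves on agarose, whereas untied larvae spend under 1% of their time going backward. Tied larvae reportedly make 3–10 waves per bout, and untied ones rarely more than one or two. Waiting for spontaneous backward crawling therefore costs filming time and yields few consecutive cycles to analyse.

In the induced bouts, the phases of abdominal segments A1–A7 do not differ detectably from those of backward calcium waves in the isolated nervous system, with a delay of about a tenth of a cycle per segment. Absolute timing does differ, with cycles lasting about 2 s in larvae and 6 s in the isolated preparation. The tie might supply a stimulus that triggers retreat, but this is unproven, and it could instead disrupt feedback that favours forward crawling. The following recipe is workable either way, though not known to be better than other stimuli.

1. Tie one filament of dental floss around the thorax. As a starting point to pilot, tighten it until it indents without cutting, and leave it on.
2. Place the larva in a dish coated with 0.8% agarose, invert the dish and allow 30 s for acclimatization.
3. Film the denticle bands for 1–2 min at 30 frames per second, and track bands A1–A8 manually. The distances between adjacent bands give the contractions of segments A1–A7. This gives no thoracic measurements.
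4. Obtain phases by calculating each segment's multitaper coherence with A7 at the dominant frequency. Multiply phase, as a fraction of a cycle, by the cycle period to get time delays.

Use the tie by default for short recordings of third instars. Its success rate is uncertain, so pilot it in your own genotype, and before using other instars or longer recordings. Film about ten larvae for 2 min each before tying, while tied and after removal. If tying brings bouts of at least three backward waves and normal crawling returns afterwards, proceed and report the fraction responding. If not, adjust tightness and position on fresh larvae, then try repeated head touch if that fails.

When you need consecutive backward cycles, tie the thorax and describe the behaviour as induced backward crawling, since its equivalence to spontaneous backward crawling is unproven. Compare it with the isolated nervous system in fractions of a cycle rather than seconds.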